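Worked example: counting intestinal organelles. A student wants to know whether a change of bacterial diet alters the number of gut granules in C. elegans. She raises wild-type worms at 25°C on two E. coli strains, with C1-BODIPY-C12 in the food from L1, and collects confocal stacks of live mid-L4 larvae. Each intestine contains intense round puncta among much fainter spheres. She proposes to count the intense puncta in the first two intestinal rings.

Her proposal is sound. What this fed dye labels depends on developmental stage, so stage is the first thing to establish. In newly formed daf-2 dauers, the bright structures are predominantly lipid droplets, and counting them as gut granules would misidentify most of the signal. That assignment is tested by seeing whether the pattern persists in a mutant lacking gut granules, such as glo-4.

These animals, however, are mid-L4 larvae. In late non-dauer larvae, the dye labels gut granules brightly and lipid droplets weakly, so the conventional reading applies.

She should acquire both diet groups with identical settings and avoid saturating the puncta. She then chooses one intensity threshold that separates the intense objects from the faint spheres, applies it to every stack, and counts in three dimensions so that no object is scored twice. Each worm contributes one count. Because diet can alter growth rate, the groups should be matched by vulval morphology. She can report the result as brightly labelled gut granules per anterior intestine, stating the stage and the labelling method.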